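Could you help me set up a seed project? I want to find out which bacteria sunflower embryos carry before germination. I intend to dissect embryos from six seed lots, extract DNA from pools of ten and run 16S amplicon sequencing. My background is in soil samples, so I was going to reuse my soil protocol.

Your soil primers will probably amplify sunflower organelle genes too. Even chloroplast-discriminating V5–V7 primers with size selection range from excellent in poplar to inadequate in tomato galls, so sequence three pools and a blank that way first.

Should plant reads dominate, add sunflower-matched blocking oligos, carrying 3′ C3 spacers, to the first PCR against each organelle you find. Reports from different labs are mixed: tomato galls gain around twentyfold, maize embryos hardly anything. Run unblocked libraries alongside, and adopt blocking only if it enriches bacteria without consistently costing you taxa.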